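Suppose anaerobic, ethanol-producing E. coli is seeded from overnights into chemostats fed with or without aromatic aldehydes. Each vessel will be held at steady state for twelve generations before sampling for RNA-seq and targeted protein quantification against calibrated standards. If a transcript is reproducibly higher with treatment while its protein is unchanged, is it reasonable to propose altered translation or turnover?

Each doubling halves the share of stable protein remaining from any earlier time, leaving 2^(−n) after n generations. Batch cultures sampled at one or two doublings retain 50–25%, which is probably why some induced transcripts there show little protein difference.

Here, twelve generations leave at most 1/4096, so inoculum protein is negligible. Those generations at steady state also give proteins time to catch up with their transcripts. Then protein = mRNA × translation rate per transcript / (dilution rate + degradation rate).

Compare the ratios as usual, and propose altered translation or turnover.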